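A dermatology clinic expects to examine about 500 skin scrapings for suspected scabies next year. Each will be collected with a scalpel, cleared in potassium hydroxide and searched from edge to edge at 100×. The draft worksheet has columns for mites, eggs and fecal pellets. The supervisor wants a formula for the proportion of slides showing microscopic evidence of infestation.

A burrow contains mites, unhatched eggs, hatched shells and feces, and the scalpel cuts some mites while lifting this material out. The N slides therefore fall into three groups: T show a mite, a complete egg or piled pellets, F show only fragments, and the rest show nothing.

The wanted proportion is (T + F)/N. Readers who treat fragments as debris obtain T/N, losing a share F/(T + F) of the positives. Searching longer cannot recover objects that are seen and dismissed.

It follows that F needs measuring. Add one column for mite fragments, meaning mouthpart pieces, body pieces or lone legs. Add another for eggshell fragments, meaning V-shaped split shells, boat-shaped halves, slivers or scraps. Train with reference pictures, and photograph slivers and scraps for a second reader.

Report both proportions, whose difference is F/N, and recalculate without positives resting solely on slivers or scraps. The lost share might approach a third, but evidence is limited and pellets rescue some slides, so rely on your own F. Even an empty slide leaves scabies possible.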